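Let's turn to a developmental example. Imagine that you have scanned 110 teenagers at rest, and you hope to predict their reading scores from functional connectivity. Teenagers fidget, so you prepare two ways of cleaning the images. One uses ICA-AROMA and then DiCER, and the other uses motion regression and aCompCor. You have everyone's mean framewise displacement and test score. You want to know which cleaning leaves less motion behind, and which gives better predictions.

Most of us would process the data once each way and compare the numbers. The trouble is that one of those numbers would be different tomorrow. ICA has a random starting point, so AROMA discards somewhat different components each time. DiCER works on whatever is left, and it makes the divergence bigger.

Surely that washes out over a hundred teenagers? It doesn't. Take QC-FC, the correlation across people between each connection and head motion. Its mean can swing by something like 0.1 on identical scans, even from positive to negative. Locking the seed freezes one roll of the dice, and resampling participants never rolls them again.

So you rerun the entire chain, from ICA to final answer, about ten times. That is the thing to remember.

First, lock down the people, the early preprocessing, the atlas and the DiCER settings. Second, use ten seeds, write them down, and verify that you got different decompositions. Third, send each version through its own tissue regression, DiCER, filtering and connectivity, borrowing no regressors from another version. Fourth, score each version by signed mean QC-FC and by median absolute QC-FC, because signs can cancel. Please don't average the connectomes first, or you'll be grading some other pipeline.

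Fifth, publish the mean and both extremes of each score. Divide the standard deviation by the square root of the number of runs, and add runs until that is small next to the gap you care about. Sixth, bring in aCompCor, which is deterministic and runs once. If it falls between your extremes, the ranking depends on the run, and you say so. A paired bootstrap over participants, on the run-averaged difference, handles sampling error.

Then try one to five DiCER iterations, checking each run's rank correlation between QC-FC and distance, and its preserved signal. Refit the reading model every time, too, since accuracy can vary as much between reruns as between pipelines. These sizes rest on little evidence, so measure yours.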